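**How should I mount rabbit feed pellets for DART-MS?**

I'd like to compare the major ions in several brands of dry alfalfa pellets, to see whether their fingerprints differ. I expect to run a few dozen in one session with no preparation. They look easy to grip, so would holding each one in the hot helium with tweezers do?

Use a filter-paper cone. Bare dried leaves and tablets can suffer heat damage and contaminate the instrument, and pressed alfalfa could shed likewise, mixing up your brands. For leaves and tablets, a cone prevents visible damage and contamination, although most ions lose signal-to-noise, by up to about two-thirds.

Fold a 7 cm disc of 80 g/m² paper in half twice, put a small piece of pellet in the tip and clamp it shut. Mount the tip on the gas axis, and run every brand that way, with empty cones before and after.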